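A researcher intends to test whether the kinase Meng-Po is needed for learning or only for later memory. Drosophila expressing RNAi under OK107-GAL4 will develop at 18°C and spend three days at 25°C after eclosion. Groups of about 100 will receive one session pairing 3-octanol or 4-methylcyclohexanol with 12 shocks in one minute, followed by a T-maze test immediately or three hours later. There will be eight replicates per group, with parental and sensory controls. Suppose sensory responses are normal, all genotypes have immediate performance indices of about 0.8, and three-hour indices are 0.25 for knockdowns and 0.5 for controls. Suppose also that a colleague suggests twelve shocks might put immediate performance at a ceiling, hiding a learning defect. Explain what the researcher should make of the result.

Let's follow the association from training to the final count. First the flies must smell the odour and feel the shock, and the sensory controls show no loss there. They then form a memory and turn it into a choice. An index of 0.8 means about 90% choose correctly, so the knockdowns can both form and use the association.

Could a difference get left behind at that choice? Twelve shocks usually bring performance near its plateau, so the colleague has a fair point. But if the association itself saturates, slower learners reach the same starting strength, and we still need a later defect to explain 0.25 against 0.5. For learning alone to explain it, we need a memory weak enough to halve the later score while leaving no mark on the immediate one. That is possible, but a subtle defect is much easier to hide than one that large.

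Next the memory must survive three hours and be retrieved. Controls keep about 63% of their score and knockdowns about 31%, so this is where we actually see the loss. RNAi at 25°C probably leaves some kinase, which might suffice for learning, so our conclusion applies to this degree of depletion.

The likeliest reading is that Meng-Po is needed in OK107 neurons, chiefly the mushroom bodies, for normal three-hour memory, with learning largely spared. Before claiming that acquisition is normal, we should test immediately after one, three and six shocks. Overlapping curves below the plateau, the likelier outcome, would answer the colleague, whereas lower knockdown scores would reveal a learning contribution.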